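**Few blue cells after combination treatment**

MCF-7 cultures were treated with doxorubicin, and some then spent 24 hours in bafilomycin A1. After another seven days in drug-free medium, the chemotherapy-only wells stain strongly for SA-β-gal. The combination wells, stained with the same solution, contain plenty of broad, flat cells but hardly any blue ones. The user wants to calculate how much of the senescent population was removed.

Do not calculate clearance from this stain. Bafilomycin can suppress it for a week after washout, so remove SA-β-gal from your senescence definition. In parallel wells, count cells that exceed the untreated 95th percentiles for size and p21 and remain negative after 24 hours of EdU. Also measure cells above 4C with propidium iodide. Report fractions and numbers per dish. Evidence comes mainly from one colon cancer line, so check that these scores track staining in your chemotherapy-only wells. If only the blue disappears after bafilomycin, suspect assay interference.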